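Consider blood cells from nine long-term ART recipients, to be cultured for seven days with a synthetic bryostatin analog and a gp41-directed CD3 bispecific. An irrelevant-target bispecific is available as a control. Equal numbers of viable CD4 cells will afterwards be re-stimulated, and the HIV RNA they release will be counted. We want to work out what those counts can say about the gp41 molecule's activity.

A cell contributes RNA only if it survives the week and responds again. The bispecific can prevent this by killing it, but the analog, a PKC agonist, might also deplete or desensitize it.

Write the vehicle readout as V = S + R, where S comes from cells the bispecific could reach and R from proviruses that first activate at re-stimulation. If the agonist leaves a fraction q of S, agonist alone gives A = qS + R. An inert control gives C ≈ A, and killing a fraction k gives T = (1 − k)qS + R.

Thus C − T ≈ kqS, which vanishes when either k or q is small. The matched comparison cannot distinguish these cases, but V − A = (1 − q)S exposes the agonist's contribution.

Since q varies by person, replicate all four arms in every donor. Flag A/V drops exceeding replicate variation by a rule set before seeing T, check C/A, and compute 100 × (1 − T/C) from medians. Report donors jointly and by flag, treating flagged nulls as inconclusive. This mechanism is unproven, so discard no donor.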